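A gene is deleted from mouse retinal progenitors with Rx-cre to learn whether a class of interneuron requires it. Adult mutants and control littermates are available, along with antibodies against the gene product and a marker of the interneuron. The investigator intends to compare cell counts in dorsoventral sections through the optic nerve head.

**1. Why might these sections understate the requirement?**

Rx-cre can recombine completely in nasal retina but patchily elsewhere. A dorsoventral cut misses the nasal side and includes cells with a working gene. For a cell-autonomous effect, observed loss is roughly true loss times the fraction recombined, so an essential gene can appear partly dispensable.

**2. How should the eyes be sampled?**

Mark orientation before removal and record left or right. Map the gene product in oriented wholemounts first, because the nasal bias rests on limited evidence and your colony may differ. If it holds, section nasotemporally through the nerve head. Compare nasal fields with nasal control fields at equal eccentricity, and report temporal counts separately. Otherwise, use whichever region your map shows is best deleted.

**3. What do any remaining interneurons mean?**

Co-stain them for the gene product, provided this type normally expresses it in adults. Positive cells escaped deletion and cannot show that the gene is dispensable. Negative cells show that the type can persist without the protein.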